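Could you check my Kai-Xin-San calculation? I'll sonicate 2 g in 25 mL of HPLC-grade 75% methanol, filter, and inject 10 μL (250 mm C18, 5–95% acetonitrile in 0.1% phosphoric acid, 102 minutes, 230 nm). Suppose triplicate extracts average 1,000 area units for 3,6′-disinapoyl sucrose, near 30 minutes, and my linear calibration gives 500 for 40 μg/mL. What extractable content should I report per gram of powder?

The calculation assumes that a given concentration produces the same area in the extract as in the standard. With a linear calibration and negligible intercept, 1,000 area units corresponds to 40 × 1,000/500, or 80 μg/mL. What needs checking is whether anything else differs enough between the two injections to disturb that proportion.

One candidate is the 75% methanol, whose absorbance or impurities would not cancel if the standard were prepared in another solvent. However, methanol absorbs very little at 230 nm, and its injection disturbance emerges with the unretained material, at roughly three minutes on a conventional 250 mm column. That is far from a peak at 30 minutes. An impurity would have to elute at the same time and contribute about 50 area units to cause even a 5% error, which is implausible for 10 μL of HPLC-grade solvent. The strong diluent might distort early peaks, but this small volume should have little effect on the area of a well-retained compound.

The other difference is the herbal matrix, which the standard lacks. An unresolved constituent would add area equally in all three extracts, so averaging would not remove it. Still, a 102-minute gradient gives substantial separation, this compound is a prominent Polygala constituent, and nothing described suggests a shoulder or overlap. Ordinary inspection of peak shape and spectrum is proportionate. Incomplete extraction does not undermine the figure, because the quantity requested is the amount extractable under these conditions.

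The extract therefore contains 80 μg/mL × 25 mL, or 2,000 μg, from 2 g of powder. The injection volume cancels when standards are also injected at 10 μL, and liquid retained by the filter does not alter the concentration. The result to report is 1.0 mg of extractable 3,6′-disinapoyl sucrose per gram of powder, or 0.10% by weight, under the stated extraction conditions.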